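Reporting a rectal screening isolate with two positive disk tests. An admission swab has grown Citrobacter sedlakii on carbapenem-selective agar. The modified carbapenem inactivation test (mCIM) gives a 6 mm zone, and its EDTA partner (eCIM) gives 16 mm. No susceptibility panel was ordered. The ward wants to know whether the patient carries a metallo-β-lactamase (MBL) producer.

Do not name the enzyme class yet. The mCIM uses roughly 500 times the cell density of broth microdilution, so even this species' weakly active chromosomal serine enzyme, SED-1, may exhaust the meropenem disk. EDTA plus meropenem may then suppress susceptible cells and mimic enzyme inhibition. Growth on selective agar does not prove resistance.

1. Report the zones with "mCIM/eCIM positive; carbapenemase and enzyme class unconfirmed; susceptibility and molecular results pending." Keep interim precautions.
2. Obtain carbapenem and ceftazidime-avibactam minimum inhibitory concentrations (MICs) and carbapenemase PCR. Resistance with an MBL gene confirms the usual reading. Susceptibility with negative PCR only suggests a false positive, because producers of the MBL IMP-27 can look similar. **Finish inhibitor tests or sequencing before dismissing the result or lifting precautions.**
3. Repeat the mCIM with imipenem and imipenem-relebactam disks, using known serine and MBL controls throughout. Zone recovery with relebactam supports a serine enzyme.
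4. Incubate a 10 µL loopful with a meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA, then plate the disks as usual. This removes growth as a factor. Compare with the controls instead of applying the 5 mm rule, since this much EDTA probably inhibits the indicator strain.
5. Place EDTA and meropenem disks close together on a lawn of the isolate. Absent synergy argues against an MBL.
6. Repeat the mCIM at twofold inoculum dilutions, and measure MICs from 5 × 10^5 to 10^8 CFU/mL. Quickly fading inactivation supports an inoculum effect, though true carbapenemases can show one too.
7. Sequence an unresolved isolate for GES, IMI and missed IMP variants, and check read depth for amplification of the SED-1 gene.

Evidence for this artifact is thin, its frequency is unknown and its mechanism is inferred. The follow-up tests have no validated cutoffs, so rely on your controls.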